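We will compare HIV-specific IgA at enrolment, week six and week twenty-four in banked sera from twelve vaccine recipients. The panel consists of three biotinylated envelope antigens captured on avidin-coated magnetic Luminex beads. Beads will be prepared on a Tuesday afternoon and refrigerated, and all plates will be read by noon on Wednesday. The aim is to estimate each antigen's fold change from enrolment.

Fold changes will be calculated in the standard way. Antigen-coated beads can gain or lose signal when refrigerated for weeks, particularly with biotinylated antigens, and assays spread over such a period would warrant evaluating frozen aliquots. Although our visits span months, every measurement will be made within a day of coupling, for which refrigeration is adequate.

We will therefore hold the beads at 4°C overnight, place each recipient's visits on one plate, apply routine background and range checks, and divide each follow-up value by its enrolment value.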